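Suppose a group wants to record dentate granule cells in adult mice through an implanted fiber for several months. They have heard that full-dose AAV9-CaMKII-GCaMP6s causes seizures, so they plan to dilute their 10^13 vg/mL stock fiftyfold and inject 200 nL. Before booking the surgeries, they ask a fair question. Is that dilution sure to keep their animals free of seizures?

It is the right move, but with a fiber in place it falls short of a guarantee. Remember what the full dose does. It causes generalized seizures, dozens or more per mouse, and kills some animals. GCaMP6s makes granule cells more excitable, and that is most likely what sets the seizures off. Without an optical implant, they bunch up at weeks 6–8 and then largely fade.

For adult mice without optical implants, I can tell you plainly that this dilution nearly eliminates seizures over twelve weeks. So does using GCaMP6f. But with a fiber, full-dose seizures can arrive as early as weeks 2–4, and the diluted vector must also give enough light to measure.

The first implanted mice therefore get video, EEG and EMG for 24–48 hours every week, from week 2 through at least week 10. A short look at the fluorescence can miss a seizure. Any mouse that seizes is analyzed separately.

Our group should dilute as planned, and scale up when those first animals show good signals and clean EEG.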